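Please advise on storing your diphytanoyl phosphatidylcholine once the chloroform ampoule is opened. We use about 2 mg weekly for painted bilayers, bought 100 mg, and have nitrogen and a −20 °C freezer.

Split it into aliquots the day you open it and keep them under nitrogen at −20 °C. Your 100 mg is about a year's supply, and it should last that long. The saturated chains resist oxidation, so the main concerns are evaporation, moisture and contamination.

- Divide the stock among about twelve small amber glass vials with PTFE-lined screw caps, giving roughly 8 mg, or a month's supply, in each.
- Transfer it in a fume hood with a glass syringe or pipette, since chloroform extracts contaminants from plastic.
- Flush each vial gently with nitrogen, cap tightly and store upright. Mark the liquid level so that you can spot evaporation.
- Let the working vial reach room temperature before opening to avoid condensation, and flush it again before refreezing.

Each week, dry 2 mg under nitrogen, ideally followed by 30 to 60 minutes under vacuum, and dissolve it in 100 µL of n-decane for a 20 mg/mL painting solution.

If your vials lose solvent, you can instead store dried 2 mg portions under nitrogen at −20 °C, in a sealed jar with desiccant. Should bilayers become fragile or leaky, clean the cup and try fresh decane first, then open a new aliquot.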